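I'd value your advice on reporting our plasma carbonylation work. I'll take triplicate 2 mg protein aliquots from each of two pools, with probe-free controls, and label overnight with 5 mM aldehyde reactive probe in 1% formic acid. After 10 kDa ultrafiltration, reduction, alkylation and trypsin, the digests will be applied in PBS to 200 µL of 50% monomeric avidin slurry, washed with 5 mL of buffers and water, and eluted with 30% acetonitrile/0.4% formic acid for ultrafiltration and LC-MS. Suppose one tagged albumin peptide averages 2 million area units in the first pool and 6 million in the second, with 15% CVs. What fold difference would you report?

Let's begin with what the peak area responds to. It counts ions from one tagged peptide, so it reflects the amount of reactive site multiplied by the efficiencies of labelling, digestion, capture and ionisation. We are comparing the same peptide through the same procedure, so those efficiencies cancel unless they differ between pools.

Could the mass of unlabelled peptides hide signal? We load 2 mg, but avidin selects for biotin, and 5 mL is about fifty bed volumes of washing, so most of that material never reaches the spray. Residual free probe is a more direct competitor for the resin, which is why we want thorough buffer exchange at the first ultrafiltration. Either way, both pools have the same protein load and probe dose. Shared losses would lower both areas, and to invent this result we would need a threefold difference in recovery between two similar matrices. That is unlikely.

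Now suppose there were no carbonyl at this site. An unrelated ion or nonspecifically bound peptide would also appear in our probe-free controls. Those controls cannot reveal products that need the probe, such as tagged glycation adducts or side products of overnight acid labelling. We distinguish these by the mass shift and site-localising fragments, since probe fragments alone only establish that a tag is present. A background formed equally in both pools would tend to shrink the ratio towards one.

So, with clean controls and an assigned spectrum, we report a 3.0-fold higher signal for this tagged albumin peptide in the second pool, per equal protein input. Triplicates with 15% CVs give about 12% standard error on the ratio, or a rough 95% interval of 2.1 to 4.2. That interval describes technical precision for these two pools, and the ratio applies to this peptide, without implying that total plasma carbonylation has tripled.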